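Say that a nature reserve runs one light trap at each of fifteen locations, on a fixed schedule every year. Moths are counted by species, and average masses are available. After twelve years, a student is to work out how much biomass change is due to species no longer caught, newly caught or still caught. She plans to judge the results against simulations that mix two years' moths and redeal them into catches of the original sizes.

**1. If every species declines by 40%, what remains after she subtracts her simulations?**

On average, none of the decline remains. The redealt catches keep the unequal totals and reproduce the whole loss. Her shuffle is suited to testing relative abundances.

**2. What should her reference be?**

She should use two random halves of one location's annual catch, which cannot contain change between years. For N moths, she assigns a Poisson number with mean N/2 to one half and the rest to the other, redrawing if either is empty. She partitions their biomass difference among lost, gained and shared species and places this at lag zero. She then compares years with the very same halves, keeping effort comparable, and regresses each component on lag.

**3. How can she tell whether halves suit light traps?**

That has yet to be established, so she should collect two true replicates at several locations, pool each pair and resplit it many times. Real losses and gains inside the simulated range support using halves. If they are consistently greater, she should use true replicates.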